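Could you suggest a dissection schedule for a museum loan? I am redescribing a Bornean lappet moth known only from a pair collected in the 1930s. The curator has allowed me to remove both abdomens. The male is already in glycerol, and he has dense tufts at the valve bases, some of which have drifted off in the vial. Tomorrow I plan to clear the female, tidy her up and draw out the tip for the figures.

Put the camera ahead of the tidying. Your male sheds setae, and in another family, Mimallonidae, females can carry such setae in pouches beside the papillae anales. Simply drawing out the tip can dislodge most of the load, leaving a misleadingly bare figure. Support for this is limited, but you have no replacement female.

1. Photograph the male's tufts and the strays in his vial.
2. Ease the macerated female into clean water, using a dish and tools that have never touched him.
3. Leave her retracted, unbrushed and unflushed while you take submerged dorsal and ventral focus stacks. This step matters most, so work to publication standard and note how full any pouches are.
4. Stroke the soft segments slowly rearward. Catch whatever emerges in labeled microvials, one per side.
5. Retake both views and see what has gone.
6. Compare the catch with his setae and hers for length, thickness and shape.

You can then clean and lightly stain her. Return her in glycerol with the vials, and figure both states if they differ.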